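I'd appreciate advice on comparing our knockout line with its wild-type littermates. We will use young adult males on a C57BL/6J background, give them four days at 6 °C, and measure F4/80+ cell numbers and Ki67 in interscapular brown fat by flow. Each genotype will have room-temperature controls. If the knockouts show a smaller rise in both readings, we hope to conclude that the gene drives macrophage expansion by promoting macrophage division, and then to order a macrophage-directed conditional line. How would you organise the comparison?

Find out which cells cycle in each genotype before you choose a conditional line. In ordinary C57BL/6J males under these conditions, new macrophages accumulate, but dendritic cells carry most of the immune proliferation transcripts. Monocyte-derived dendritic cells expand too, and they express Adgre1, which codes for F4/80. A knockout that affected those cells could lower both your readings without changing macrophage division.

Begin with single-cell RNA sequencing of immune cells from all four groups, so that you assume nothing about the knockout. Resolve monocyte-derived dendritic cells with Cd209a and type 1 dendritic cells with high Irf8 and Naaa. Resolve resident macrophages with Folr2 and Mrc1, and lipid-handling macrophages with Trem2 and Gpnmb. Map Adgre1, Birc5 and Mki67 onto these clusters, attribute cycling to those with the proliferation transcripts, and compare genotypes one cell type at a time.

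Next, in every flow sample, set the Ki67+ fraction of the full F4/80+ gate beside that of its macrophage subset, trying CD64+ MerTK+ CD209a− for the latter. If the subset is labelled far less, other cells are boosting the pooled reading.

For any cohort typed by F4/80 alone, report a genotype difference in the number and cycling of "F4/80+ myeloid cells". Don't use that cycling to account for a difference in macrophage expansion.

Will this definitely work? You can count on sequencing as a workable route to identity, and on the wild-type transcript pattern at this time point. That monocyte-derived dendritic cells supply most of the gate's cycling is likely, but it isn't established that their surface F4/80 is high enough to put them there. The suggested flow subset is only a first attempt, so expect to adjust it. Order the macrophage-directed line on the strength of a division defect only once you have placed that defect in identified macrophages.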